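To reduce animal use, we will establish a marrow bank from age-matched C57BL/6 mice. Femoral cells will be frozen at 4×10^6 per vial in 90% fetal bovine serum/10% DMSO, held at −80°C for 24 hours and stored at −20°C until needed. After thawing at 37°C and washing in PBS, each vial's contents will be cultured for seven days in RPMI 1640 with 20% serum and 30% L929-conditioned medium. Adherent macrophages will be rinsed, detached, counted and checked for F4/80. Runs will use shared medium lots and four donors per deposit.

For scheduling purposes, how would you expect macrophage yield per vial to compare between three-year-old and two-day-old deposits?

Freezing in serum with 10% DMSO was developed for cell suspensions that are then kept below about −130°C, where the liquid remaining between ice crystals becomes a glass and chemistry nearly stops. Mouse marrow suits that method well. You might worry about precursors deteriorating over the years even in liquid nitrogen, but losses there over three years would be too small to affect scheduling.

Your vials, however, go to −20°C, so they lack the glassy state that the method relies on. At that temperature, the cells sit in channels of concentrated liquid salt and DMSO. Ice recrystallizes, membranes are damaged and degradative reactions continue. The initial day at −80°C gives no lasting protection. As a rough estimate, viability falls substantially over days to weeks, with little useful recovery after months.

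Could seven days of expansion make up the loss? L929-conditioned medium supplies M-CSF, which can mask a modest deficit if cultures approach confluence, but it needs surviving, proliferating progenitors. Shared medium lots and four donors cannot replace those, and F4/80 staining only identifies whatever grows.

I would expect the three-year-old vials to yield essentially no macrophages. The two-day-old vials, having spent only about a day at −20°C, should give far more, although probably fewer than properly stored cells. Move the vials from −80°C into liquid nitrogen vapor or a −150°C freezer after the first 24 hours. With that change, you can plan on broadly similar yields at both ages, using an early test thaw to set the number per vial.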